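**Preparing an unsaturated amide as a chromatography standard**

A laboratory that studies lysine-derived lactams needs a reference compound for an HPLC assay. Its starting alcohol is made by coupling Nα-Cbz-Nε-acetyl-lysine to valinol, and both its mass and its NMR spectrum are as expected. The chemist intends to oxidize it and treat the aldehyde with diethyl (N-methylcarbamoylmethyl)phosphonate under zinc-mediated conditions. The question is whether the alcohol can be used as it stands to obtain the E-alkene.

First establish whether the reacting partners belong to one molecule. When a lysine-bound phosphonoacetamide must reach an α-amido aldehyde to form a 12-membered ring, chains with two secondary amides often close poorly. A temporary dimethoxybenzyl group then helps on the ε-nitrogen, although beside the aldehyde it can prevent closure, probably through crowding.

In this example the ε-nitrogen carries an acetyl group, and the phosphonate is a separate reagent. No ring has to form, and the amide next to the aldehyde has no bulky N-substituent. The alcohol can therefore be used unchanged.

Oxidize it with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, and wash with thiosulfate and bicarbonate. Use the aldehyde promptly, since such compounds can epimerize. Add it to the phosphonate, zinc triflate, TMEDA and triethylamine in THF, and stir at room temperature until it is consumed. High dilution is unnecessary and would only slow this bimolecular reaction. After purification, verify the mass and look for a vinyl coupling of about 15 Hz.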